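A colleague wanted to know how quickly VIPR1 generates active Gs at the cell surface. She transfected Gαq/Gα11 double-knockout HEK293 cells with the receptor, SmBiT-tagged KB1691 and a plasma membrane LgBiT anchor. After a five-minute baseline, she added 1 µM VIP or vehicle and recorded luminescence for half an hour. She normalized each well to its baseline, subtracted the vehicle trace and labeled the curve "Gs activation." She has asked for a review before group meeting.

Keep the analysis and present the curve as labeled. Dividing each well by its mean baseline adjusts for differences in cell number and sensor expression, and subtracting the mean normalized vehicle trace accounts for substrate decay and the disturbance of adding liquid. Those are the corrections this experiment needs.

The label would deserve a challenge in ordinary HEK293 cells. There, VIPR1 activates Gq/11 as well as Gs at the plasma membrane, and KB1691 reports a fast, brief Gq/11-dependent signal that inflates the early response. Isolating Gs then requires a 30-minute pretreatment with the Gq/11 inhibitor YM-254890 at 1 µM, with the drug left in during the read.

Her cells, however, lack both Gαq and Gα11. The proteins responsible for that extra signal are absent, so the inhibitor would have nothing to remove and there is no reason to repeat the plate with it. She can read the onset of the Gs response from the existing curve, early points included, and should name the cell line in the legend.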